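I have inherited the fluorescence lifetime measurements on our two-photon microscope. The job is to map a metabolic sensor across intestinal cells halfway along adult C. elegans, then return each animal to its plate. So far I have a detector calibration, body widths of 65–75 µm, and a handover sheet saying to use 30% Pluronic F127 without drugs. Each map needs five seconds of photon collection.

Each pixel must keep sampling the same tissue, yet in gel alone I should expect around 120 µm of travel per map. Even 40 µm spacers would allow a couple of dozen microns. I need the glass to grip, which means squeezing the body to just under half its thickness.

I'll add 30 µm beads to cold F127 and seat the coverslip on them, which should leave 1–2 µm. Recovery should be good if I finish within ten minutes. Since other labs' experience varies, I'll verify stillness with a quick movie.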